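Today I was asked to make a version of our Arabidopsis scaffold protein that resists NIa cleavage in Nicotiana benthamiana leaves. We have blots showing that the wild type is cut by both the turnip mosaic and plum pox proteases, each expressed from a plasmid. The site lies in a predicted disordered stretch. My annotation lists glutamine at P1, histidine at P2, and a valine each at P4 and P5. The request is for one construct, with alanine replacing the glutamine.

What would that alanine sit next to? These enzymes care strongly about valine at P4 and a small residue at P1′, and they can occasionally do without glutamine at P1. I need to check whether I would be building a new site.

I'll lay out the mutant from P8 to P3′ and renumber it for cuts one and two residues earlier and later. Any register with valine at P4 and alanine, serine, glycine or threonine at P1′ gets a flag. Asparagine at its P6 or a basic P2 would worry me further.

I can already see one. With the cut a residue earlier, the P5 valine serves as P4, the histidine as P1, and my alanine as P1′. If I deliver only the requested construct, I should expect fragments, perhaps with more full-length protein left over. They would look just like wild-type products on a gel.

So I'll also make the mutant with alanine at both P2 and P1, removing the histidine that the shifted cut would follow. I must rescan that one, since the second alanine could become P1′ for a cut two residues upstream if P6 were valine.

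For the test, wild type, single and double go into leaves together, each with active and inactive forms of each protease. I want tags at both ends in case one fragment barely accumulates, and separately expressed fragments as markers. I'll call a construct resistant only when fragments are absent, however strong the intact band looks.

I should be candid when I hand these over. The remedy comes from a single ectopically expressed protein and has not been shown to stop the plum pox enzyme, so each protease needs its own verdict. The upstream cut is only the likely explanation. To claim it, I would need terminal sequencing or mass spectrometry.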